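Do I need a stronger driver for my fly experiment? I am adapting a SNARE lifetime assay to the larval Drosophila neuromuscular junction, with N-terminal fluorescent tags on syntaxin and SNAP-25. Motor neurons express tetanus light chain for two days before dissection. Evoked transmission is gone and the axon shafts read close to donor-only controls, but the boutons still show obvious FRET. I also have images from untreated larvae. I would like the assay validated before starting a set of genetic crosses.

Those hotspots alone are no reason to change drivers. Quiet shafts and lost transmission both suggest that the light chain is working.

Cutting synaptobrevin removes the source of post-fusion cis complexes, which account for shaft FRET. It leaves your two labelled proteins intact, and they need no fusion-competent complex to stay close. In cultured cortical neurons, roughly a tenth or a little more stays bound in boutons, probably as binary complexes favoured by the active zone. Whether flies match that figure is uncertain, so test it.

In untreated larvae, subtract the bound fraction of a nearby shaft from that of each bouton. Choose shaft without docked vesicles, and bear in mind that the subtraction assumes cis complexes have spread evenly. Compare the difference with your treated boutons at equal, near-endogenous acceptor expression. Rough agreement is the expected outcome of successful cleavage.

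Then stain for loss of neuronal synaptobrevin and check that a syntaxin/syntaxin pair gives negligible binding. If both checks pass, start your crosses, keeping donor-only larvae as the baseline.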